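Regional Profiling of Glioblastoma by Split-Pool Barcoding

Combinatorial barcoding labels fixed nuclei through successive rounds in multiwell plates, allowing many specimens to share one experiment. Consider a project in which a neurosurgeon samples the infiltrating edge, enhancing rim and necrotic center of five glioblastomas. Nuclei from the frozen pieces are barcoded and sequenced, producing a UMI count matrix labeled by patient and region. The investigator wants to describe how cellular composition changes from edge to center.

The decision that most affects this comparison is the mitochondrial threshold. The customary 5% limit treats mitochondrial RNA in a nuclear profile as a sign of poor preparation. Yet death within a tumor can also raise the fraction, whether barcodes are added in droplets or plates. A strict limit may erase most central nuclei and make the center appear poor in malignant cells. Filter permissively and judge the populations afterward.

1. Record each block's RNA integrity, preferring a RIN of 7 or higher, and save adjacent sections.
2. Correct for ambient RNA and exclude doublets. Begin with minimums of 500 UMIs and 300 genes, adjusting them to each library's distributions.
3. Calculate mitochondrial percentage as 100 × mitochondrial UMIs / total UMIs. Exclude only profiles above roughly 50%. For every specimen, tabulate the losses that limits of 5%, 10% and 20% would have caused.
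4. Apply SCTransform with mitochondrial percentage regressed out, and cluster. View the data unintegrated first, since integration can erase real patient differences.
5. Give any persisting high-mitochondrial cluster its own label and subcluster it. Assess lineage markers, proliferation markers and inferred copy number, such as chromosome 7 gain and chromosome 10 loss. Seek missing malignant cells here first.
6. Establish where the death occurred. Intact RNA and adequate counts weigh against degradation. Cleaved caspase-3 staining and a sharply bounded mitochondria-rich zone in spatial transcriptomics carry more weight, as neither requires isolating nuclei.
7. Retain supported populations and discard low-complexity clusters of no recognizable lineage. Run the regional comparison both including and excluding the high-mitochondrial nuclei.

The 50% ceiling has limited support and has not been optimized across platforms, so steps 3 and 6 serve as the local check. A strict limit remains sensible when tissue is not necrotic or the signal follows poor preparation.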